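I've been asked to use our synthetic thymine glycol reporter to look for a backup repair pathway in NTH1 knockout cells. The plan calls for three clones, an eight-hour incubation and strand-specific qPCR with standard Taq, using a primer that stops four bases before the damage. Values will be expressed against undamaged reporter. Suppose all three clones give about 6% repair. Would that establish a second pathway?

The claim would rest on a small remainder, and so on the assumption that no activity reads as zero. A test built on an incomplete barrier has a floor of its own, and that floor will reproduce nicely in every sample.

My barrier is the lesion, which Taq crosses often enough to give about 6% with this sort of primer. Three agreeing clones could therefore all be repairing nothing. I might spend months hunting for an enzyme to explain something that happens in the PCR tube.

To lower the floor, I'll redesign the primer to cover the thymine glycol, with A as its penultimate base and its 3′ end one nucleotide past the site. Far from hiding the damage, this can delay unrepaired templates by five or six cycles, though the idea that it mimics a mismatch is untested. I mustn't upgrade to a proofreading polymerase, which would leave about one.

After checking the neighbouring end positions on our sequence, I'll put untreated damaged reporter on every plate, hoping for 2–3%. Only knockout signal clearly above that measured background will count as evidence of backup repair.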